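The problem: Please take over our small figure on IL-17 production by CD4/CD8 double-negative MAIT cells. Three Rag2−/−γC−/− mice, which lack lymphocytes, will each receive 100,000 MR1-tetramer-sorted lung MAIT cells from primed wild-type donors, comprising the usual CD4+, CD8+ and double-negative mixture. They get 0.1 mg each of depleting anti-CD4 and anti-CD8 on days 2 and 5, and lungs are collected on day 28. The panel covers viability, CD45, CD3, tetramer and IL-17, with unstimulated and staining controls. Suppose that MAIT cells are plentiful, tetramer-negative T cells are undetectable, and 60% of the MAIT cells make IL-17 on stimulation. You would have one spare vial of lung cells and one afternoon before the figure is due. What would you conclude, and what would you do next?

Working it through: I need to know what these cells are by day 28. They go in as a mixture of CD4+, CD8+ and double-negative MAIT cells, and on days 2 and 5 the first two become coated with antibody. Coating does not guarantee killing. These hosts lack NK cells, although their macrophages can still clear coated cells, so depletion could be anywhere from thorough to poor. Any survivors then have over three weeks to expand in an empty animal, and double-negative cells might also acquire CD8.

Does the absence of tetramer-negative T cells show that depletion worked? It doesn't, because a clean sort would give the same result. It does remove conventional T cells as the IL-17 source, and the controls deal with background staining. But nothing in the panel sees CD4 or CD8, so the 60% belongs to MAIT cells of unknown subset.

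The spare vial could settle that, provided a negative stain means what it seems to. These mice cannot make antibodies against the injected IgG and have few target cells to absorb it, so some could remain 23 days after the last dose. A surviving CD8+ cell might therefore arrive with its epitope covered and fall into my double-negative gate. I also know that stimulation, especially with PMA, lowers surface CD4. Both effects would push me towards the answer I want. Staining after permeabilisation should recover some internalised protein, and the unstimulated sample will show whether stimulation shifts the proportions.

I'll spend the afternoon repeating the short stimulation and its unstimulated control, adding CD4 and CD8α clones known not to compete with the depleting antibodies, applied before and after permeabilisation. Then I'll read IL-17 within the double-negative gate. If nearly all cells fall there, the intended label gains support, and if many don't, I'll plot the subsets separately. Either way, one vial describes that sample's phenotype at harvest, without establishing ancestry or replicating across three mice.

For now, I am confident only that 60% of the recovered MAIT cells can make IL-17, and the main legend will say that without "double-negative".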